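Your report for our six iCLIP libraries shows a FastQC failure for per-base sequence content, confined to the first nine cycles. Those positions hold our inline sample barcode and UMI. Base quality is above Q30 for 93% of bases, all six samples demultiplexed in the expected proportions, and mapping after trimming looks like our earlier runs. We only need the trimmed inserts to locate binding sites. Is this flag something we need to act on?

No, this flag is expected for iCLIP and you don't need to act on it. FastQC assumes that the four bases occur in roughly balanced proportions at every position, and fails the module when A and T, or G and C, differ by more than 20 percentage points anywhere. Six fixed barcodes can easily cause that in a pool, and after demultiplexing each barcode position is essentially a single base. UMI positions are often somewhat skewed too, because synthesis and ligation aren't perfectly even.

Low diversity in the early cycles can hurt a sequencing run, but your base quality, demultiplexing and mapping show that this one was fine. There's no reason to resequence or remake anything.

Carry on with your usual pipeline, keeping the UMI in the read name so you can remove PCR duplicates after mapping. Don't trim any further from the 5′ end to improve the plot, because the crosslink site is assigned to the nucleotide immediately before the insert, and extra trimming would shift it. If you rerun FastQC on the trimmed reads, some T enrichment at the start or a duplication warning is also normal for iCLIP.

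For your records, you can note that the flag reflects the inline barcode and UMI, which were removed before alignment, and go on to call binding sites.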